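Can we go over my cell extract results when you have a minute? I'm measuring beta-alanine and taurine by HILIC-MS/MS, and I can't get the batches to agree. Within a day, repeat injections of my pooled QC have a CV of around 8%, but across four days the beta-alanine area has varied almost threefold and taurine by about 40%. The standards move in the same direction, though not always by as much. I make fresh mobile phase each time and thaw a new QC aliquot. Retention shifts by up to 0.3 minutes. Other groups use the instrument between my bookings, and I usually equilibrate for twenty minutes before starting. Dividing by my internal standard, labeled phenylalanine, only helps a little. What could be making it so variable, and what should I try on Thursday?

The likeliest cause is daily variation in ionization that phenylalanine can't track, since it elutes elsewhere and ionizes differently. Your standards move too, which points to the system. Labeled beta-alanine and taurine, added at extraction, are the best fix, so order those now.

I'd suspect the shared source first. Cleanliness, probe position and gas settings all affect small ions, and beta-alanine may lose signal to its acetonitrile adduct, especially with high nebulizer gas on an unheated probe. Next comes incomplete equilibration or mobile phase variation, shifting peaks relative to suppressing salts. That could explain why standards and extracts move by different amounts.

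On Thursday, clean the source inlet, record the probe position and gas flows, and flush the previous solvents out before connecting your column. Equilibrate for at least 30 column volumes with the source hot, then inject QC until retention and area settle. Use one buffer stock and the same source settings throughout the study.

Scan a standard through the column for m/z 90 and 131. If the adduct at 131 is strong, lower the nebulizer gas and increase the drying temperature and declustering voltage. If it still dominates, try the adducts as precursors for beta-alanine and its label. Then infuse both analytes after the column while injecting QC. If either elutes beside a dip, dilute the extract or adjust the gradient.

Until the labels arrive, calibrate daily and normalize to QCs run every eight samples. Normalizing to each day's pooled QC may also rescue your existing batches.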